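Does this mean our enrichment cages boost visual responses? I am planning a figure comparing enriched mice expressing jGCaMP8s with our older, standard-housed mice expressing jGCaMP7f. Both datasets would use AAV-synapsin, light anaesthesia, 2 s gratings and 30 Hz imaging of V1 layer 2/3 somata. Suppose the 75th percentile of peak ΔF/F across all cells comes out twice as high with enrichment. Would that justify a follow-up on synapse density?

No, because the indicator alone predicts that result. In this preparation at 30 Hz, 8s gives about double the 7f peak at that percentile. You cannot infer this from single-spike size, since 8f also exceeds 7f on single spikes yet gives smaller grating peaks.

Record standard-housed 8s mice with the same gratings and frame rate. Keep baseline, neuropil correction and cell inclusion identical, and calculate the same percentile of preferred-stimulus peaks per mouse. Pursue synapse density only if the enriched mice exceed those 8s controls.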